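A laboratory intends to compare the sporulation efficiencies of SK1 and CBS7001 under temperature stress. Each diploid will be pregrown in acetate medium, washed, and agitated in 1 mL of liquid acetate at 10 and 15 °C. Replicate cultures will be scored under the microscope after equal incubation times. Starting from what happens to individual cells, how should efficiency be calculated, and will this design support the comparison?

Each cell scored has either become an ascus or remained unsporulated. Call the two counts A and U. An ascus arises from one cell, however many spores it contains, so the sample represents A + U cells. Assuming that both kinds are equally likely to be sampled, the efficiency is estimated by E = A / (A + U). Because A includes incomplete asci, four-spored asci need their own tally.

Next, a cell's chance of sporulating depends on the procedure as well as on strain and temperature. A low E can therefore mislead when the procedure holds back cells that could otherwise sporulate. This happens near the upper temperature limits of these strains, where liquid can nearly fail while acetate plates work, and there plates are the default.

The planned temperatures, however, are 10 and 15 °C. For both strains, liquid equals plates at 15 °C and outperforms them at 10 °C. It follows that switching would gain nothing at one temperature and lose asci at the other. The laboratory should keep its liquid procedure throughout and compare the strains by E.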